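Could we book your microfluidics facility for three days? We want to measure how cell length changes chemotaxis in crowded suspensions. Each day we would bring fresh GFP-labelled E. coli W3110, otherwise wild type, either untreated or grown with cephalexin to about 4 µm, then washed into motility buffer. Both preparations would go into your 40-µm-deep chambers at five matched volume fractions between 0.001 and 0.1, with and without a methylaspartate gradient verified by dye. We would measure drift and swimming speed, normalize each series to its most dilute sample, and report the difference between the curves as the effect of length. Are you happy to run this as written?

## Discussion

What changes with crowding, besides the swimming interactions you want? Could the cells eat the gradient? Methylaspartate is essentially not metabolized, so I set that aside. Could they exhaust the oxygen? They might at the highest density. But a shallow chamber helps if its walls pass gas, and your speed measurements would reveal a slowdown. Will length drift after cephalexin is removed? Cells grow little in motility buffer, so I expect little change.

Will the cells stay separate? Here I have a real doubt. Wild-type W3110 can make antigen 43, a surface adhesin encoded by flu. It binds to itself on neighbouring cells. Swimming brings cells into contact, and collisions become far more frequent with density. At a volume fraction of 0.001, most may stay free. Near 0.1, I would expect clumps to grow during the recording. These would trap swimmers and obstruct others, lowering drift.

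Would your normalization remove that? No, because the dilute reference is the sample least affected. Would it cancel between preparations? I cannot assume so. Longer cells have different contact areas, and there are fewer of them at equal volume fraction. Antigen 43 also switches on and off, so the sticky fraction can vary between cultures. The gap between your curves could then mix adhesion with the effect of length on swimming. The dye would not reveal this, and speed alone would not separate the two.

So I would not run it as written. I think clumping is likely enough to threaten the comparison, though I cannot predict its extent in your stock. Please use a flu deletion in the same GFP background for both preparations. Then confirm by microscopy that both stay dispersed and motile at 0.1 for a full recording period. Once they do, I would gladly book the three days.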